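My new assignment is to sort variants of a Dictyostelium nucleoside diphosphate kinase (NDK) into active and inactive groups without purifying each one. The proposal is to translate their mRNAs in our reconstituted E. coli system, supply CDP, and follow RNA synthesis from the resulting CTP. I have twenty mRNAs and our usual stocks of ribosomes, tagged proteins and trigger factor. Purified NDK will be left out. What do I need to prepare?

Proteins purified from E. coli can bring along enough host NDK to make an inactive variant look active. Trigger factor can keep this activity despite stringent repurification, so I will omit it, since translation does not require it. I will put the other tagged proteins through two stringent affinity columns and wash the ribosomes twice with 0.33 M KCl and 1% Triton X-100 before restoring low salt. Then I will compare wild-type mRNA with no mRNA. I expect reduced yield, so I will check variant expression in less purified mixture.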